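# Estimating inbreeding depression from SNP arrays

When estimating inbreeding depression from called human SNP array genotypes, F_UNI (also called F_GRM or Fhat3) is a natural choice because it needs no tuning. However, it gives smaller trait slopes than F_ROH, the fraction of the genome in runs of homozygosity (ROH) over 1.5 Mb:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

If F_UNI has twice the variance, expect about half the slope. The gap is largest in outbred cohorts, and the estimators agree most closely in inbred ones.

F_UNI also counts common-SNP homozygosity outside ROH, which adds variance but little trait signal and dilutes its slope. A possible but unproven explanation for that weak signal is that the causal recessive variants are mostly rare, although population structure could also supply the extra variance. F_ROH predicts rare-variant homozygosity better. F_UNI predicts common-variant homozygosity better and may still suit traits driven by common variants.

Use F_ROH by default for called human genotypes from genome-wide arrays with at least 250,000 markers. Its advantage isn't established for imputed data (where its slopes may be inflated), sequencing, sparse or uneven arrays such as exome chips, or other species, so validate ROH calling before starting with it there.

The following recipe works. Analyse each ancestry and array separately, using autosomal genotypes without imputation or linkage disequilibrium pruning. Remove SNPs with minor allele frequency below 5%, and SNPs or people with over 3% missingness. Call ROH in PLINK:

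```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

Divide each person's total ROH length in kilobases by 3,000,000 to get F_ROH. Regress the trait on F_ROH, age, sex and at least ten principal components.

Don't assume that the larger slope is unbiased. F_ROH could overstate the effect by undercounting homozygosity at causal loci or picking up social correlates of parental relatedness. Assess confounding by adjusting for education and religiosity and, given enough siblings, fitting within-family slopes. On average, expect roughly four-fifths of the slope to persist within siblings.

Results differ between labs, so check the pattern in your own data. Calculate F_UNI with `--ibc`, then fit both estimators separately and together, with the same covariates, on a well-powered trait such as height. Expect the ratio of the separate slopes to be near the variance ratio and F_UNI to add little in the joint model, and report both slopes if the check disagrees or is too imprecise to tell.

Unless your data clearly contradict this pattern, use F_ROH rather than F_UNI for your main estimate of inbreeding depression.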